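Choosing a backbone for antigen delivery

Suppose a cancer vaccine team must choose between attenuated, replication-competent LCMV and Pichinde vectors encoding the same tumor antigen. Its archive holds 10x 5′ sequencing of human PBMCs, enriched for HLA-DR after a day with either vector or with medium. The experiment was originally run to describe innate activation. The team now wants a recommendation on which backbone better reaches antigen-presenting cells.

A sound recommendation rests on measuring vector RNA cell by cell, and the archive can supply that measurement. Because arenavirus transcripts carry no poly(A) tail, analysts may dismiss oligo-dT libraries and rank the vectors by interferon response instead. That response also occurs in bystanders. Meanwhile, the ordinary kit detects either vector directly, in something like one monocyte in three after a day at a multiplicity of one.

Begin by extending the human reference with each vector's NP, GP, L and Z coding sequences and one copy of the shared antigen, all annotated as genes. Realign all samples and count any cell with a vector transcript as positive. Verify that medium controls are clean, and tighten the threshold if exposed lymphocytes or empty droplets show substantial background.

Next, calculate two quantities per donor and cell type. Reach is the positive fraction, while load is depth-normalized NP expression among positives. Compare backbones on both, since they can disagree.

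Rare dendritic subsets may contribute only dozens of cells, so small differences should not decide the choice. Nor does detected RNA prove productive infection.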